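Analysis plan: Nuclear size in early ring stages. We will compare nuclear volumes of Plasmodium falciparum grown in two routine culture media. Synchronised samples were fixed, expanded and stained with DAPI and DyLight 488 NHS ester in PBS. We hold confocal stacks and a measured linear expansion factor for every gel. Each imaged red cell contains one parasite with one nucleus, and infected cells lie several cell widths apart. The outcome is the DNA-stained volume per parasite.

We will segment DAPI directly with an automatic threshold, inspect the surfaces and divide each volume by the cube of its gel's expansion factor.

Direct thresholding can fuse nuclei that are tightly packed, as in schizonts. Such samples benefit from applying the ester in 3% bovine serum albumin/PBS, which reveals membranes instead of dense organelles, and subtracting that signal from DAPI. Our nuclei are solitary and have no neighbours to merge with. The existing stacks are therefore suitable, and neither restaining nor subtraction is planned.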